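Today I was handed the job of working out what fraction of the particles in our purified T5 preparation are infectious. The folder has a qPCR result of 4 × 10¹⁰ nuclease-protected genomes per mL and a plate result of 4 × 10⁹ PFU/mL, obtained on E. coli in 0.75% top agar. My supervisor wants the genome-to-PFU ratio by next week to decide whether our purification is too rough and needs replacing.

I need to redo the plaque count in 0.3% ordinary agar and confirm that it has plateaued before I divide anything. The folder's numbers give ten genomes per PFU, but an overlay as stiff as 0.75% can lower the denominator severalfold while the qPCR value is untouched. I could end up blaming the purification for intact phage that never made a visible plaque.

I am tempted by the agarose on our gel bench, since it is cleaner and would set more firmly at 0.3%. That firmness is probably what holds phage back, though. Weight for weight in a soft layer, it can give plaques half as wide as agar does, or smaller, and it costs counts too. I will use bacteriological agar, at 3 g per liter of broth, on 1.5% bottom plates.

I cannot just apply a correction factor, because little is known about how the loss varies between phages and plating conditions. Instead, I will take one set of dilutions into 0.2%, 0.3% and 0.5% agar, two plates each, and do the whole thing three times independently. Every plate gets a 10 mL overlay, the same density of cells and the same incubation. They will need 30 minutes lying level at around 20 °C, and more for 0.2%. Any that look liable to slide will go into the incubator lid-up.

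Next I will take pictures with a ruler in the frame, measure the isolated plaques, and divide each count by the product of milliliters plated and dilution. On a log scale, I want to see the titer flatten as the agar decreases. Among the recipes on that flat stretch, I will keep the softest that sets consistently and leaves plaques separate. If the count is still climbing at 0.2%, I will say that recovery has not leveled off.

Only then will I divide genomes per mL by PFU per mL. Even a plateau does not prove I caught every infectious particle, so I will present the inverse of that ratio as a minimum infectious fraction. Any comparison with crude lysate or another purification must use this same overlay.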